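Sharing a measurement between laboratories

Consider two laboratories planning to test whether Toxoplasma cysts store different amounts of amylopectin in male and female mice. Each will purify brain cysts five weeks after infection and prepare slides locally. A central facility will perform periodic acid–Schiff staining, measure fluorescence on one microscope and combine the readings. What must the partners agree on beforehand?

They must agree on preservation, which central staining cannot standardize afterward. In one type II line, purified mouse brain cysts fixed and held in methanol at −20 °C fluoresce less strongly than those fixed in paraformaldehyde and held in cold buffer. Either procedure reveals the overall trend during infection, but their intensities must not be pooled, since dimmer cysts appear to contain less amylopectin. The shared protocol should therefore require both sites to use 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, with subsequent storage in PBS at 4 °C.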